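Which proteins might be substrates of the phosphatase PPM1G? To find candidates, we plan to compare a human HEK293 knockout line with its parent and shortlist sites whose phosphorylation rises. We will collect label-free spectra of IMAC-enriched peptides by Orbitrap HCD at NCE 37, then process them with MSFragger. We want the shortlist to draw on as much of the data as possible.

The usual search makes phosphate a variable modification, perhaps adding labile offsets, but either version misses matches that could support candidates. A precursor with n phosphates gains n × 79.96633 Da, while at NCE 37 its fragments often shed them. Taking n from zero to three gives offsets of 0, 79.96633, 159.93266 and 239.89899 Da. Search these on S, T and Y in labile mode, with variable phosphate removed, for roughly 15% more matches than the combined search. A sum cannot specify positions, so localize afterwards with PTMProphet, then rank confidently placed sites by their rise in the knockout.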